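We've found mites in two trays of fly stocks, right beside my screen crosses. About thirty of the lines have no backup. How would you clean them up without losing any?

I'd quarantine both trays today and clean the lines by rapid serial transfer, keeping every original until its replacement is breeding. Do the thirty irreplaceable lines first.

Check a few vials under the scope. Slow, pale mites with long hairs are usually food mites, which transfers handle well. Fast, reddish brown mites, or any riding on flies, call for sorting adults individually.

- Move the trays to another room, standing them on sticky mats or over soapy water. Wipe benches, shelves and CO2 pads with 70% ethanol.
- Keep the screen crosses separate and treat them as exposed. Flip the parents, keep collecting progeny, and inspect twice a week.
- For each infested line, put 10 to 20 visibly clean adults on fresh food, in duplicate if numbers allow. Use tight cotton or dense cellulose acetate plugs, and a separate holding tray.
- Flip every two days at 25°C, four or five times, to leave mites behind before they breed. Establish stocks from the last two transfers, keeping earlier vials in quarantine as insurance.
- Once the replacements produce clean adults, freeze the old vials at -20°C for 48 hours and discard them.

Weak lines are the ones you could lose, so flip them less often, add a little yeast, and top them up with inspected adults from the original. If there are no adults, brush some pupae or wandering larvae clean in water and move them to fresh food.

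If mites persist, collect embryos, dechorionate for about two minutes in half-strength household bleach, rinse well and pick them into a new vial. I'd keep miticides as a last resort and try them only on duplicates, since they can harm weak stocks.

Handle quarantined flies last each day with their own brush and pad, and release them after two clean generations. Then keep a second copy of those thirty in another room, and clear out cultures at 25°C before they're four weeks old.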